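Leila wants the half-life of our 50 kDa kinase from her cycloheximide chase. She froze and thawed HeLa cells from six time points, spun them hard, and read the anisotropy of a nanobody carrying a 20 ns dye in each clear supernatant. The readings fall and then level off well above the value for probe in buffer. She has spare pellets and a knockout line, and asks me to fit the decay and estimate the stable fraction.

I can't call that plateau stable kinase yet. Soluble DNA and RNA survive the spin and may slow free probe by thickening the sample or binding its dye. That looks like target binding, so a fit could invent a stable pool and distort the half-life.

I need digested samples first. I'll freeze-thaw the spare pellets three times at 50 million cells per mL in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Then I'll add Benzonase for 90 minutes at 37 °C and spin cold at 20,000 × g for 20 minutes. Because this kinase turns over, I'll check by immunoblot that it survives, and digest colder if necessary.

An irrelevant nanobody with the same dye, read with and without digestion, will show how much background was nuclease-sensitive. I'll increase the enzyme until that background stops falling, then subtract the control reading from each sample. Recombinant kinase spiked into identically digested knockout lysate will convert readings to concentrations. Those concentrations are what I'll fit.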